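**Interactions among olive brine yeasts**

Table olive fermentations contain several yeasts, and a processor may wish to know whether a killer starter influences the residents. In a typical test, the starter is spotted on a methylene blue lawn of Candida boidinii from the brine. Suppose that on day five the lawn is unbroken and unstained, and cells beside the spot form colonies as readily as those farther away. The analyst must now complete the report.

These observations support only "no killing detected; morphology not assessed." None measures shape, and a responding yeast may stay alive while developing a late, white, raised halo of elongated cells.

Set up the starter beside its toxin-cured derivative and prolong incubation, using a known halo-forming pair to judge when to stop. Examine lawn microscopically next to both spots and far from them, dividing elongated by normal cell counts. Because starvation also causes elongation, implicate the toxin only when the cured spot lacks the effect. Few pairings have been examined, so check each resident directly.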